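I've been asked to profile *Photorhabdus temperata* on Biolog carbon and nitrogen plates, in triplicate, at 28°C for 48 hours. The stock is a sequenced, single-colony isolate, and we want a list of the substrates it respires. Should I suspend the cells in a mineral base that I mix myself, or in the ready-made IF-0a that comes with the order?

A mixed culture would be the obvious fear, but a sequenced, purified stock makes that unlikely. What I'm really choosing is the liquid in which every test takes place. If such a background hinders an organism, all the tests weaken together, and the failure looks like a narrow diet.

IF-0a is reported to inhibit growth and respiration in *P. luminescens* and *P. asymbiotica*, for unknown reasons, and the tested strains couldn't use inorganic nitrogen. For *P. temperata* that's only a suspicion, but if it holds, my list would come out too short.

I'll favour the home-made base: ammonium-free modified M9 at pH 6.8, with 1× Dye Mix A. Carbon plates will get 0.05% Casamino Acids as their nitrogen source, and nitrogen plates will get 20 mM mannose instead. Before opening any, I'll compare M9 with IF-0a at identical dye and cell density, with both supplements in each. Weaker colour in IF-0a would implicate the fluid. I'll also test ammonium and glutamine against no nitrogen, and commit the plates to M9 once it gives a clear signal.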